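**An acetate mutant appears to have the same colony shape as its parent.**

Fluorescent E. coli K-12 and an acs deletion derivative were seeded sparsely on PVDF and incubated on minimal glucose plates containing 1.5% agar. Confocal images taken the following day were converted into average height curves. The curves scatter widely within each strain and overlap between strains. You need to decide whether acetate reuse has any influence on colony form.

Reporting "no effect" now could dismiss a real phenotype. The likely source of scatter is flagellar motility, which continues on the membrane despite the stiff agar below. It makes each colony uneven in its own way, so averaged curves blur modest differences.

**Main fix.** Start again from a ΔfliC parent, whose colonies grow symmetrically and consistently. Your comparison becomes ΔfliC Δacs against ΔfliC, and any reporter must share this background. Leave flu, fimA and other adhesin or matrix genes alone. Consistent colonies do not require their deletion, which could introduce shape changes of its own.

**Repeat the assay.**

1. Make sure both strains express the same constitutive fluorescent label from the chromosome.
2. After five hours in LB, transfer them at roughly 1:5,000 to M9 containing 0.5% glucose.
3. Keep the cultures shaking at 37°C for 16–22 hours, diluting again before OD600 reaches 0.6.
4. Draw an aliquot through sterile 0.45 µm PVDF (5 mm discs are suitable). Use microscopy to select a dilution that leaves lone cells far apart.
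5. Transfer each membrane at once, seeded face up, to a 35 mm dish holding 8 mL of M9 glucose with 1.5% agar, and grow at 37°C.
6. At 24 hours, inspect ΔfliC alongside the original wild type. Average radially only once outlines are circular and cross-sections agree, then superimpose independent repeats.
7. Examine slopes along the curve as well as height and diameter, or you may miss a change confined to curvature.

**If scatter remains.** Tighten the imaging schedule, since exponential growth gives way to linear growth near 24–32 hours. Trace the exterior of the colony, because fluorescence that needs oxygen misses the anoxic core.

**Limits.** The improvement has no numerical estimate, so verify it for your strain, medium and filter. Drying and switching membranes are untested alternatives. Keep fliC if your question concerns movement or the structural role of flagella in native colonies.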